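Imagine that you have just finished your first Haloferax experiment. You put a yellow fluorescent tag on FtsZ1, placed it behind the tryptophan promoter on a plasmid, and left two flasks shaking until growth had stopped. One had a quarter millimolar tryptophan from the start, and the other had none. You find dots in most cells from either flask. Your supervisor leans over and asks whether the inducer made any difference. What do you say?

Notice that growth had stopped. This promoter leaks in stationary phase, and a stable protein is no longer being diluted by growth. Because FtsZ1 polymerizes, a little probably makes a dot. So asking who has dots can give you a tie.

Ask instead how many, how big and how bright. Keep the camera settings the same, avoid saturation, and subtract background. Without inducer, you expect a handful of little dots. With it, you expect one large dot, some ten times brighter. Show them on the same scale, and add a labelled, rescaled panel so we can see the faint ones.

Now dilute both flasks and look at zero, six, twelve and eighteen hours. The little dots should yield to rings and vanish by about twelve. Many big ones will stay, and we suspect those are aggregates, even at this modest dose. The evidence is slim and indirect, which is why you check your own fusion. If they do stay, use a trpA-positive strain, keep tryptophan out of the starter, and induce less, beginning at dilution.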